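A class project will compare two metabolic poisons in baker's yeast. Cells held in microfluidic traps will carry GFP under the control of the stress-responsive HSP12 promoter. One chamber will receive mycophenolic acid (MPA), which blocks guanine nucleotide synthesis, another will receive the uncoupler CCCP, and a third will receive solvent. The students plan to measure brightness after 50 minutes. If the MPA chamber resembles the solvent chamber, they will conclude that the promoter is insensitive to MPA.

**Would that conclusion follow?**

No. In YtvA-deficient Bacillus subtilis in microfluidic channels, a σB stress reporter takes about three hours to reach half its lasting response to 60 µg/ml MPA. Its transient response to 40 µM CCCP is some tenfold faster. Yeast uses different signalling, but any comparable lag would hide induction at 50 minutes.

**What should the class do first?**

They should time drug arrival with dye, then image all three chambers every 10 minutes for at least 10 hours. Recording growth and an always-on reporter lets them correct for protein that accumulates when division slows.

**Which values should they compare?**

They should use the peak of any early pulse and the plateau of any slow rise, filming longer if it has not flattened.

One student wonders, "Does anybody know why it takes so long in the bacteria?"

The reason is unsettled. Indirect action through nucleotide depletion is the leading idea, with slow entry and reduced dilution as alternatives. Choosing a time requires only the curve, so record the yeast time course first.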